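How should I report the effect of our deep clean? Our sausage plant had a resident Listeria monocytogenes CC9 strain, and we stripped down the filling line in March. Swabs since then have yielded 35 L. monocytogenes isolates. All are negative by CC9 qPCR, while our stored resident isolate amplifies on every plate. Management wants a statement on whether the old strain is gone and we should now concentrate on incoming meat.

Declaring it gone could send you after suppliers while it still lives in the line. Members of one clone can lack the CC9 marker lmo1118 even though your control carries it.

Establish what those 35 are. Run assays for your other clonal complexes, most frequent first, with Ct limits placed just above true positives using known positive and negative isolates at comparable DNA concentrations. Only an unambiguous positive rules an isolate out. Verify the species of the leftovers, sequence them, and compare their genomes with the resident's before writing your statement.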